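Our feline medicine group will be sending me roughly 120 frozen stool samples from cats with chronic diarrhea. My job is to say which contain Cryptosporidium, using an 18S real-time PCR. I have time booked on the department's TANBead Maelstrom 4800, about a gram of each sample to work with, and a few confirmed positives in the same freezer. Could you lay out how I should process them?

Hold off on extracting the whole collection until you know how well the extracts amplify. Cat stool loaded directly on this machine can set the PCR back around six cycles, enough to lose real positives. Washing it with solvent beforehand typically restores three to four of those cycles.

First, measure the inhibition. Make direct extracts from a subset and pick about ten without the target. Set up a reaction with 2 µL of each, plus water controls in the same run, and add an identical dose of target DNA to all. Take the average water Ct away from each sample Ct. Treat a gap above 1 as inhibition and above 3 as strong inhibition.

Second, if inhibition is strong, weigh two 100 mg portions from each pilot stool and from your frozen positives. Leave one untreated.

Third, wash the other in a fume hood. Add 1 mL of chloroform:methanol, 2:1 by volume, mix vigorously for 30 seconds, and vortex for another 10. After a 5-minute spin at 2,000 rpm, discard both liquid phases. Give the solids 10 minutes at 40°C to dry.

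Fourth, extract both portions with your normal program. Compare the negatives by spike delay and the positives by their own unspiked Cts, because the spike is blind to any DNA lost in the wash. Fear of that loss is no reason to skip the pilot. In this system, washing raises total yield by absorbance, preserves positives, and can uncover more.

Fifth, plan for leftover inhibition. Nearly half of strongly inhibited samples remain strongly inhibited, so spike-check your negatives throughout. For those that are badly delayed, dilution or repurification is the first thing to try. Retain the neat result, since diluting also reduces parasite DNA.

Process the full collection with the wash if it cuts the delay and all your confirmed positives appear as early as before or earlier.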